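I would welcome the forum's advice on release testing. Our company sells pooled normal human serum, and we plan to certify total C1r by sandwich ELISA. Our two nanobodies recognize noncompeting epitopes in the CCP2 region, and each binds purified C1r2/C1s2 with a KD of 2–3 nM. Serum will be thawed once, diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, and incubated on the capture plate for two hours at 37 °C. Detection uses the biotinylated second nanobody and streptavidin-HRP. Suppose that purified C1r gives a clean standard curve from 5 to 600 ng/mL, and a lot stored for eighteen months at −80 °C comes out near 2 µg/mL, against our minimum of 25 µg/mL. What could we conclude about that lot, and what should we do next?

At face value the lot fails, but we should ask whether good serum could read this low too. At 1:100, 2 µg/mL is 2,000/100 = 20 ng/mL, and our minimum is 25,000/100 = 250 ng/mL. Both lie on the curve, so range or a hook effect is a poor explanation. Real loss is also unlikely, since pooling averages out deficient donors and C1r should survive −80 °C and one thaw.

Our nanobodies don't compete, and the curve shows that they work together. Both bind C1r2/C1s2, so C1s alone shouldn't block them. But most serum C1r sits in C1, where that tetramer is packed among the C1q stalks, and we haven't shown that CCP2 is accessible there. Dilution into calcium-free PBS may loosen C1, but without a chelator we can't assume it comes apart. During two hours at 37 °C, any activated C1r could also be trapped by C1 inhibitor, giving another form we haven't tested.

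Good recovery of spiked C1r wouldn't settle this, because the added protein could stay free and visible while the native protein stays hidden.

So we can conclude only that this assay detects little C1r in the lot. We should hold it, without rejecting it, and run it beside fresh normal serum, with and without EDTA and high salt to dissociate C1, treating the standards identically. As one precaution, we should measure both sera by a denaturing method such as targeted mass spectrometry, since EDTA won't undo covalent inhibitor complexes.

I expect both sera to read low in our present buffer and rise after dissociation. I'm fairly confident the assay is under-reading, though less sure that C1q masking is the cause. We should fail the lot only if the independent measurement confirms the shortage.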